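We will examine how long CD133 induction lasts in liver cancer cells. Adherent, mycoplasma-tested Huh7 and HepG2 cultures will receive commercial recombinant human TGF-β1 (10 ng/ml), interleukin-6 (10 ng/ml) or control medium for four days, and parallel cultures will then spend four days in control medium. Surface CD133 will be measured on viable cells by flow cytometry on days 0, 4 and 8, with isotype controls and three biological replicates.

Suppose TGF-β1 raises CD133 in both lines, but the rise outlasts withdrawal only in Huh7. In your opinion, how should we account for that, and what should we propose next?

Four days of withdrawal allows roughly two or three divisions, so persistence in Huh7 suggests a maintained state, whereas HepG2 needs continuing stimulation. Could impurities or stress explain the induction? That is unlikely, since 10 ng/ml is a standard receptor-active dose, contaminants in purified cytokine would be minute, and only viable cells are scored. Both lines also receive the same preparation, so the contrast points to their biology.

Huh7 may retain CD133 through promoter demethylation, autocrine TGF-β signalling or enrichment of CD133-positive cells. I would extend the washout, compare PROM1 promoter methylation in both lines, add an ALK5 inhibitor during withdrawal to test autocrine maintenance, and treat sorted CD133-negative cells to distinguish induction from selection.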